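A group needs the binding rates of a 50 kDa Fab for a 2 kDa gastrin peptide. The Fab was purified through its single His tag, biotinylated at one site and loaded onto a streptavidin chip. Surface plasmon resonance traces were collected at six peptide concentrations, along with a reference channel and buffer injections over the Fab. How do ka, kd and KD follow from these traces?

Response follows surface mass, so the derivation depends on whether the amount of Fab stays fixed. When a Fab is held through one His tag, antigen binding can apparently release some of it, and antigen-free blanks cannot correct the loss. Here the His tag served only for purification. Biotin and streptavidin hold the Fab firmly, so the ordinary global 1:1 treatment applies.

1. Each raw trace contains binding, a bulk refractive index shift and drift. Subtract the reference channel to remove the bulk shift. Then subtract the similarly referenced buffer injection to remove drift common to the cycles. The remainder, R, is proportional to bound peptide.

2. Let Rmax be the response with every site occupied. At molar concentration C, complexes form in proportion to C and to the vacant sites, and break up in proportion to the occupied sites. Thus dR/dt = ka × C × (Rmax − R) − kd × R.

3. Setting the derivative to zero gives the plateau, Req = Rmax × C/(KD + C), where KD = kd/ka.

4. Integrating from R = 0 gives the association curve, R = Req × (1 − exp(−(ka × C + kd) × t)).

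5. When buffer returns, C becomes zero. Therefore R = R0 × exp(−kd × t), where R0 is the response at the end of injection and t now runs from that moment. Because the Fab stays in place, the curve decays to zero.

6. All six traces arise from the same interaction on the same surface. Fit their complete association and dissociation phases together, sharing ka, kd and Rmax, and calculate KD from the two rates.

7. Confirm as usual that residuals scatter evenly and that Rmax is plausible. It should not exceed about 2/50 of the Fab loading response.

Report the constants as those of a biotinylated Fab on streptavidin, since antibody format and capture method can affect affinity.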